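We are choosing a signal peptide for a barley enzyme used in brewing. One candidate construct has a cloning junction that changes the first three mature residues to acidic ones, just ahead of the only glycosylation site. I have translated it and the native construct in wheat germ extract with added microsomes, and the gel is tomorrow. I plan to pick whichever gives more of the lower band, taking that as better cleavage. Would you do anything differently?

That ranking could reward the loss of a glycan. An acidic junction can keep an intact sequon from being used while cleavage stays normal, putting the product 2–3 kDa below the native one. A native sequon that close can be glycosylated even where an export receptor binds beside it on the nascent chain. Your native product could thus be fully cleaved yet run near its precursor, with the added sugar offsetting the lost peptide.

For tomorrow, run each sample with and without proteinase K to find the translocated bands. Inactivate the protease and digest some protected material with Endo H. If only the native band drops, ending near the candidate, glycosylation explains the gap.

Then replace the acceptor asparagine with glutamine in both constructs and in a cleavage-defective version. On a long gel, a candidate matching both cleavable standards is cut but unglycosylated. Compare cleavage using those glycan-free constructs.

Evidence for this effect is slim and varies among laboratories, so let these controls decide for barley, and repeat the digestion in your production host.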